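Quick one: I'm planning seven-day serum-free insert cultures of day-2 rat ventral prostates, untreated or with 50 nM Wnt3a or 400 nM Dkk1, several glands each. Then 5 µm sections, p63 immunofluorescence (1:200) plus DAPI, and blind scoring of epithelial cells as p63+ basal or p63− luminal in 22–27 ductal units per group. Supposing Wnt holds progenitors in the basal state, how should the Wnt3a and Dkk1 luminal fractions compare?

At day 2, the ducts are largely solid cords of p63+ progenitors, which lose p63 as they become luminal over the following week. On your hypothesis, Wnt3a should restrain that transition, while Dkk1 should favour it by blocking endogenous Wnt signalling. Scoring luminal cells by absent staining could misclassify a few grazed basal nuclei, but p63 and DAPI are both nuclear, and all groups share the section thickness and blind scoring, so that shouldn't alter the order.

Expect a lower luminal fraction with Wnt3a than with Dkk1. Untreated glands should fall between them, with the gap to Dkk1 depending on how much endogenous Wnt activity there is to block.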